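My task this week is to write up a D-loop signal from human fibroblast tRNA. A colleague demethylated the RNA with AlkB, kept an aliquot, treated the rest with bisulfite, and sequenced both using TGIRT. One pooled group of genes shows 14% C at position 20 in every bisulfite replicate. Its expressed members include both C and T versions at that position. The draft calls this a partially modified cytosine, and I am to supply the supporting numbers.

I cannot yet say these reads came from cytosine. The U20 members may carry acp3U, which AlkB spares and TGIRT frequently turns into a C read, in every replicate alike. I'll identify members by their other differences, ignoring position 20. The saved aliquot's reads will give the fraction of transcripts encoding U and how often those read as C. Multiplying these gives the retention expected without methylation. Unless 14% clearly exceeds that, or independently identified C20 molecules resist conversion, I'll replace “modified cytosine” with “probable misincorporation at a modified uridine”.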